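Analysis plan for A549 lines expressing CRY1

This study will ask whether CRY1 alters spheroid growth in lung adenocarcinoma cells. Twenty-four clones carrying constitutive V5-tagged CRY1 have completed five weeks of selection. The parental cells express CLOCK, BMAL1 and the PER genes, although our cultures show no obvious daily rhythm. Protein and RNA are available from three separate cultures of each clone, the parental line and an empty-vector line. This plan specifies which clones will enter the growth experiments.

The transgene encodes a repressor of its own gene, expressed continuously in cells that retain the rest of its feedback loop. Even without rhythms, it can reduce endogenous CRY1 and the PER proteins that protect CRY1. An effective clone may thus have subparental total protein despite a tenfold or greater rise in mRNA. Increased total protein will not be required at any stage, including initial triage.

1. A V5 blot will establish the presence of full-length protein. Faint positives will advance.
2. Equal amounts of lysate will be blotted for CRY1, separating the slower tagged species from the endogenous one. Exposures will accommodate totals near or below parental. We will report both bands and their sum, treating a diminished endogenous band as supporting evidence.
3. DBP mRNA, the primary criterion, will be measured in every V5-positive clone and both controls. Relative expression is 2^(−ΔΔCt), where ΔCt is the DBP Ct minus the reference Ct, and ΔΔCt is the sample ΔCt minus the parental ΔCt. Reference genes will be stable and nonglycolytic, because CRY can repress glycolysis.
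4. Further blots will test for reduced PER1 and PER2 and elevated BMAL1.
5. Clones will be ranked by reproducible DBP repression and agreement with those changes, with cutoffs derived from control replicate variation. Clones without transgenic protein or a target response will be excluded. Spheroid growth will play no part in selection.

All comparisons will use matched culture formats, since suspension alone can lower CRY1. Where total protein is low, we will measure total CRY1 mRNA to check for silencing and examine whether V5 could mask the CRY1 antibody's epitope.

Low protein will be permitted but not required, because evidence for the decrease is sparse, could reflect clonal variation, and establishes no typical size. We will confirm the pattern in independent clones and describe accepted lines as having increased CRY1 activity.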